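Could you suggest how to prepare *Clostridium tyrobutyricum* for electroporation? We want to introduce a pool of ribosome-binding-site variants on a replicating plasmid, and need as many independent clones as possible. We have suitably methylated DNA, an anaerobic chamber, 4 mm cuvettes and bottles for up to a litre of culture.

Since every clone counts, choose the moment of harvest deliberately. It's tempting to wait for plenty of cells, but competence can vary with growth stage, and a late harvest could cost you variants while making the species seem intractable.

My lead comes from *C. acetobutylicum*, where collecting at OD600 0.2–0.25 instead of near 1, with two washes and longer recovery, can improve yield enormously. Nobody has established why, reports from other labs are mixed, and your organism may prefer another density.

Test it by harvesting about 320 mL at OD600 0.2–0.25, 150 mL at 0.5 and 70 mL at 1. Wash each twice in ice-cold anaerobic 270 mM sucrose with 10 mM sodium phosphate, pH 7.4. Match the final cell concentrations, DNA, pulse and recovery time. If the early harvest wins, adopt it, and get extra cells by growing more volume.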